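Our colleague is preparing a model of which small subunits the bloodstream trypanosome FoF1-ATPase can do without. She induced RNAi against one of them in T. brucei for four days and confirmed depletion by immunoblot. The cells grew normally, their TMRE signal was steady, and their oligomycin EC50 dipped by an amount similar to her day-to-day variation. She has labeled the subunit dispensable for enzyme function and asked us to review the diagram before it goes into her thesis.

The label is premature. This enzyme has ample reserve, and even a badly depleted line may be only around twice as sensitive to oligomycin. She should restrict its ATP supply with carboxyatractyloside, the ADP/ATP carrier inhibitor, which can widen the difference to an order of magnitude or beyond. She needs paired resazurin curves extending to millimolar concentrations, with EC50(uninduced)/EC50(induced) judged against parental variability. A known subunit knockdown should accompany them, as the approach is lightly tested. Whatever the outcome, native gels and a carrier blot should precede any label in the diagram.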